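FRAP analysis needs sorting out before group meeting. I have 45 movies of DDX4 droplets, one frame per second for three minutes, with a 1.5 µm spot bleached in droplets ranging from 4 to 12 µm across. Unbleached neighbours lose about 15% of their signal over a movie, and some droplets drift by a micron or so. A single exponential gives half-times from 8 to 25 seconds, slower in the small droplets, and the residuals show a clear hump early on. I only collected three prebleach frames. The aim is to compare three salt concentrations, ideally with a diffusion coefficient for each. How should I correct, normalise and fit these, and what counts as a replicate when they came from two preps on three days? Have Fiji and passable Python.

Fit a diffusion model that accounts for droplet size. The early hump is expected when an exponential is fitted to diffusive recovery, and small droplets probably look slower because you bleached more of their pool, making recovery depend on outside exchange.

1. Crop each droplet and register it with StackReg in translation mode, checking that the bleach spot doesn't bias alignment. Discard movies with fusion or focus drift.

2. Measure spot, whole droplet, unbleached neighbours and background. Subtract background, divide spot by neighbours to correct fading, and normalise to the mean of your three prebleach frames, which is enough.

3. For internal mixing, use spot divided by whole droplet instead, which corrects both fading and bleach loss. Recovery of the whole droplet against neighbours reveals exchange.

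4. Fit droplets of about 8 µm and above with the Soumpasis model in scipy, leaving the plateau free. As a check, D is roughly 0.22 times radius squared over half-time. Measure the radius from the first postbleach frame, and report an apparent D.

5. Plot D against diameter. If a trend remains, compare matched sizes or fit a finite-sphere model. If residuals stay humped, report half-times read directly from the curves.

Average droplets within each independently mixed sample, and plot those means by day and prep. With only two preps, show whether the salt trend holds in both, and skip droplet-level p-values.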